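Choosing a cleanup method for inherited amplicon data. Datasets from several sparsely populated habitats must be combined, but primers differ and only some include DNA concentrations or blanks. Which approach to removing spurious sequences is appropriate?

Clean each dataset separately with the evidence it has, then merge. I'd remove primers with cutadapt, denoise each run in DADA2, and drop chimeras, organelle reads and off-target sequences. Then use the R package decontam wherever possible, because reagent contamination is the main risk at low biomass.

- With blanks, use the prevalence method. A threshold of 0.5 flags sequences more prevalent in blanks than in samples. With only one or two blanks, inspect them manually.
- With concentrations only, use the frequency method at the default 0.1. It becomes unreliable when contaminants dominate or readings approach the detection limit.
- With both, use the combined method, or prevalence alone for the weakest samples.
- With neither, flag known reagent genera and taxa that track extraction batch. Avoid deleting by blacklist or borrowing another study's blanks, since many reagent taxa also inhabit nutrient-poor environments.

Reagent lists mainly cover bacteria, but archaea, including methanogens, can be contaminants too. Where a dataset lacks blanks sequenced with primers that detect archaea, keep those taxa but mark them as doubtful, even if they suit the habitat.

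SCRuB is a good alternative where you have blanks and plate positions and suspect leakage between wells.

To combine datasets, trim to a shared region if the amplicons overlap. Otherwise, classify against one SILVA release and merge at genus level. Neither removes primer bias, so include study in your models. If each habitat used different primers, those effects cannot be separated.

Finally, run the main analysis with and without the doubtful taxa, and trust the conclusions that survive both.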